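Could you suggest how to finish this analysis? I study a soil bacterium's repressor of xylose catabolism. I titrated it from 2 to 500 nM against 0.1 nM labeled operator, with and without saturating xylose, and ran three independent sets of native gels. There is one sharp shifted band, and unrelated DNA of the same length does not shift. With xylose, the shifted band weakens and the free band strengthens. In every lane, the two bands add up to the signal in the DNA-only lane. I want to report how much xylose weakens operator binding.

You can fit these gels in the usual way. Free probe becomes misleading when protein and DNA form aggregates that stay in the wells or are lost before loading, because a ligand can then free DNA simply by keeping the protein soluble. Your two bands account for the whole input in every lane, so there is no such pool. The probe gained with xylose comes from the specific complex.

1. Subtract background and calculate the fraction bound as C/(C + F), where C is the shifted signal and F is the free signal.

2. For each titration, fit fraction bound = P/(Kd + P), where P is the repressor concentration. Total protein is a good approximation to free protein because your probe is so dilute. Check that the curve follows the points.

3. Divide Kd with xylose by Kd without it for each replicate, and report the ratio with its uncertainty. If the xylose curve stays far from saturation, report a lower bound.

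A ratio clearly above one, beyond replicate scatter, supports your conclusion that xylose weakens operator binding.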